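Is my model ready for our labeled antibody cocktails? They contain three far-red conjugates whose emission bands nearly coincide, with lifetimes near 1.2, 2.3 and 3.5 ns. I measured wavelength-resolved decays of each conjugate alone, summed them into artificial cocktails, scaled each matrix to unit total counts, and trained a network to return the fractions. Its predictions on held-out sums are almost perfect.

**Best answer:** Not yet. Scaling by total counts lets the network depend on slight spectral differences that actual cocktails may not reproduce. It could be off by ten percentage points or more, and held-out sums would never show it.

Retrain on decay shape. For every summed or measured matrix, remove the same faint wavelengths, whose noise would otherwise be magnified. Then divide each surviving wavelength's decay by its own peak, so all start near 1.

This remedy has had little testing, so try both models on cocktails you have prepared in known ratios.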